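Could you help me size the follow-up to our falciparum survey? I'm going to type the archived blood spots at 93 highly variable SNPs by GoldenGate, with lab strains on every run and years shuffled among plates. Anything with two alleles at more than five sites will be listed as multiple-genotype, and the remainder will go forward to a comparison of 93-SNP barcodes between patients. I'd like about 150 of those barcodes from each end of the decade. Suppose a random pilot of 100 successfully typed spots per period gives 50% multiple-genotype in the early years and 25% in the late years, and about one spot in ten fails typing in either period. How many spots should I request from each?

I picture the parasites drying on the card: growth stops, the mixture of clones is fixed, and the DNA then slowly degrades. Older spots have waited longer, so could damage make them look mixed? Similar failure rates argue against a large storage effect, and a clean infection would need six false mixed calls among 93 sites, which is unlikely at ordinary error rates.

I also wonder about the five-site cutoff. Unrelated clones should differ at dozens of sites, so mainly close relatives or faint minor clones will slip through. That could affect the biological interpretation slightly, but the pilot used the same rule, so it already measures the yield I need.

Each early spot gives 0.9 × 0.50 = 0.45 usable barcodes, and each late spot gives 0.9 × 0.75 = 0.675. Reaching 150 therefore takes about 334 early and 223 late spots on average.

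Those numbers would fall short about half the time, and the pilot proportions are uncertain by roughly nine or ten percentage points. I'd request about 420 early and 260 late spots, typing in batches until each period reaches 150. If the pilot's 50 and 75 barcodes can be included, about 280 and 130 new spots should suffice.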